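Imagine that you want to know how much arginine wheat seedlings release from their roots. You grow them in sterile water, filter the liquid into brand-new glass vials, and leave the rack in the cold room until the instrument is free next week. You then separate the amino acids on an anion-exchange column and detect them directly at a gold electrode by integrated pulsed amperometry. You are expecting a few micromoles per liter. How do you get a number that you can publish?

Begin with a vial that has never met a root. Fill it with pure water and treat it exactly like your samples. Most of you would predict that glass steals arginine, but on this instrument it can appear to supply some. Arginine leaves the column almost immediately, together with an unidentified substance that probably comes off the unwashed surface.

Think of half a micromole per liter on the first day and two or three after a week in the cold. That could rival everything your seedlings released. Those are loose guides from sparse evidence, which is why you test your own stock.

So inject water from each kind of vial, once fresh and once after your longest wait. Read the peak as arginine and call it b. Divide b by the true concentration and multiply by a hundred to get your percentage error. For less than five percent, you need over twenty times b. New standards will not rescue you, because their peak has had no time to grow. For the real experiment, put everything in polypropylene.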